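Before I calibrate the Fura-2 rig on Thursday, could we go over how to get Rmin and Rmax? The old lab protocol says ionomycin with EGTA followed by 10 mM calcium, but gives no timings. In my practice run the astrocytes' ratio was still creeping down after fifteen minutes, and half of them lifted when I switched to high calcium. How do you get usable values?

Keep that order, but give Rmin longer and make Rmax brief and gentler. Rmin can take 20 to 30 minutes because ionomycin moves calcium slowly at low concentrations, while the lifting is probably calcium overload.

- Use subconfluent astrocytes on well-coated glass, such as poly-D-lysine with laminin. Load with about 2 µM Fura-2 AM for 30 minutes at room temperature and allow another 30 for de-esterification.
- For Rmin, rinse thoroughly in calcium-free buffer with 5 mM EGTA, keeping 1 mM magnesium to help adhesion. Add 5 to 10 µM ionomycin, with 1 µM thapsigargin to stop stores refilling. Check the pH after adding EGTA and bring it to 7.4 or slightly above, since ionomycin works poorly in acid.
- Image every 20 to 30 seconds to limit bleaching. Accept the value when the ratio changes by less than about 1% over three minutes.
- For Rmax, gently wash out the EGTA with buffer containing 5 mM calcium and the same ionomycin. Use HEPES without phosphate or bicarbonate to avoid precipitation. Image every two seconds and take the plateau, usually within one to three minutes, from cells that are still flat.
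- Finish with 2 to 5 mM manganese plus ionomycin to quench the dye, and subtract the remaining signal at each wavelength before calculating ratios. Unloaded cells will do if yours have lifted.

Watch the raw channels, because both falling together means dye loss. You also need the 380 nm signal at Rmin divided by that at Rmax in the same cells, and leakage inflates this factor. Keep exposures and temperature identical to your experiments. The usual Kd is 224 nM at 37°C.

If cells still lift, try 2 mM calcium, or get Rmax from a separate coverslip. Have Fura-2 salt and calibration buffers ready on Thursday too, as they give you all three constants without cells, though the resulting concentrations are more approximate.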